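After the customary hour in strong sulfuric acid and a subsequent heating step, some coarse cellulose powders still leave a pellet. Their glucose content then reads low, probably because acid creeps only slowly into the tightly packed grains. Milling and a longer soak improve recovery.

Hepatitis E virus can leave cultured cells wrapped in membrane. Antibodies against its protein shell cannot get through, so a serum that contains them seems negative in a neutralization test. Once detergent removes the wrapping, the same serum tests positive.

In each case, a test meant to show how much is present also depends on how easily two things can meet.

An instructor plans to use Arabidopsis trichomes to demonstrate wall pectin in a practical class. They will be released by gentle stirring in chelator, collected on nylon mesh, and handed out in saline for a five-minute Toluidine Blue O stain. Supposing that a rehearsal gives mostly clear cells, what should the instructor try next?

Match the parts before changing the preparation.

| Case | Agent | Obstacle | False reading |
|---|---|---|---|
| Cellulose | Acid | Dense packing, probably | Little glucose |
| Virus | Antibody | Membrane | Negative serum |
| Trichome | Dye | Undamaged wall, probably | Little pectin |

The rehearsal would undercount positives, and a usable batch might be discarded as stripped by the chelator. The viral wrapping has to be removed, but the trichome is closer to the powder, where extra time is part of the remedy.

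How much time is a matter of experience: stirred trichomes colour in about an hour, although five minutes serves for vortexed ones. The instructor should combine 20 µL each of cells and 0.02% dye and keep them dark for at least an hour, testing another aliquot with Ruthenium Red. Pectin loss becomes a reasonable suspicion only if both stay weak. For the class itself, staining should start an hour before the microscopy.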